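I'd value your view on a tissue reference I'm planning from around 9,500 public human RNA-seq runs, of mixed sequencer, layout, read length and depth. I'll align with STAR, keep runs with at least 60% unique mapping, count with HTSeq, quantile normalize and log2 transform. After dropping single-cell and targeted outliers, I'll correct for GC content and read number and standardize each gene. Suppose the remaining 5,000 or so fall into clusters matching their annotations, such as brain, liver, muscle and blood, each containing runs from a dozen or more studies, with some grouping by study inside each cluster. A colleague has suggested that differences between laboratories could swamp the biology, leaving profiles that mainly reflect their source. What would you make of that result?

Consider an albumin transcript in a liver cell. It starts out enormously abundant, decays somewhat while the tissue awaits freezing, and is then extracted, selected, amplified and sequenced with efficiencies that depend on the laboratory. Those steps can shift its measured abundance severalfold, but its excess over brain or muscle is roughly a thousandfold or more. Hundreds of other tissue-specific transcripts make the same journey, so the tissue's identity usually reaches the count table intact.

For your colleague's concern to hold, handling would have to outweigh those differences. Runs would then group mainly by study or protocol, and liver samples from unrelated laboratories would scatter. You see a dozen or more studies converging within each tissue, which also makes confounding of tissue with laboratory implausible. Filtering could flatter the picture if you removed runs for disagreeing with their labels, but mapping quality and library type are reasonable independent criteria.

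I would read this as tissue biology dominating, with a smaller study effect, possibly including donor differences, visible within clusters. The reference is sound for broad tissue profiles among the runs you retained. Go ahead, weighting studies so that large ones don't dominate, and account for study when examining subtle differences within a tissue.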